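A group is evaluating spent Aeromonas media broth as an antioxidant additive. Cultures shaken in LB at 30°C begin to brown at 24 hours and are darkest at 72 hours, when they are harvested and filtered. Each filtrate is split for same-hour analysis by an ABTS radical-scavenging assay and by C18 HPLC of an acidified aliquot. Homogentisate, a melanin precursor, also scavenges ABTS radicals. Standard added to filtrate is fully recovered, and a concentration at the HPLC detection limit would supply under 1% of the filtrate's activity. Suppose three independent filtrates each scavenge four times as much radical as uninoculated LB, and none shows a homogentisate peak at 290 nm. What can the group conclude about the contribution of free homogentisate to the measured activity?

The filtrates are harvested at their darkest, when much of any homogentisate secreted earlier could already have oxidised and polymerised. A brown, active broth with no precursor peak is therefore chemically reasonable. The question is whether the missing peak can be trusted to describe the material that went into the ABTS assay.

The broth might hide the compound, through binding to pigment, loss on acidification or interference on the column. Full recovery of standard added to the filtrate itself argues directly against those explanations. The method might also be too insensitive to see an amount that matters, but the group has already translated its detection limit into activity, and that comes to under 1% of the total.

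Homogentisate oxidises readily, so it could in principle disappear between the two measurements. Here, though, both use the same filtrate within the same hour, acid slows that oxidation, and the added standard survives. An earlier peak in concentration during culture is irrelevant to what the harvested sample contains. Some enormous synergy from an undetectable trace is conceivable, but ABTS scavenging largely consumes the antioxidant, and nothing here suggests such recycling.

LB scavenges radicals too, so the denominator deserves a moment. With filtrates at four times the medium's activity, the increase is three quarters of the total. Even assigning all the undetected homogentisate to that increase gives it only about 1.3%. Agreement across three independent filtrates makes a stray failed injection implausible.

The group can conclude that free homogentisate contributes negligibly, under about 1%, to the ABTS activity of these 72-hour filtrates, and I would report that without further experiments. The wording should stay confined to the free compound at harvest, since pigment derived from it may well supply much of the activity, although these measurements do not identify the active material. Within that scope, I am very confident in the conclusion.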